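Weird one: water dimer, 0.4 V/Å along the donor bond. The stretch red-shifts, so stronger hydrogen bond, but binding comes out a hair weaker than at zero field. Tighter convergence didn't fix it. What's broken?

Probably nothing. Near this field, the water dimer can red-shift while binding slightly weakens. The red shift reports on the local OH bond, while the binding energy also depends on how much the field stabilizes the separated waters. My best bet is that your monomers were optimized in the field and each rotated into full alignment, which the two waters in your dimer can't both do.

To first order, the field changes binding by its strength times the difference between the dimer's dipole and the summed monomer dipoles, all projected along the field. At 0.4 V/Å, each debye is worth about 8 kJ/mol. Two aligned waters offer about 3.7 D, against roughly 2.6 D for the zero-field dimer. Polarization and relaxation of the dimer recover some of that deficit, so slightly weaker net binding can accompany a red shift.

The quickest test is to take the dimer optimized in the field and calculate each water at exactly its geometry and orientation in that dimer, in the same field, with ghost functions on the partner. Subtract both from the dimer energy, then repeat for the zero-field dimer. If this interaction energy becomes more negative in the field, the discrepancy comes from monomer reorientation and relaxation.

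If it still weakens, check the bookkeeping. All three calculations need the same field vector, with a magnitude of about 0.0078 atomic units. Automatic reorientation can silently turn a monomer relative to the field, so disable it along with symmetry, and compare the printed coordinates and dipoles. Also confirm that the dimer's donor bond stayed along the field during optimization, and animate the shifted mode to make sure it is the bonded OH stretch.

For a claim about hydrogen-bond strength, report the binding energy against monomers optimized in the same field, stating that it includes the cost of deforming and reorienting them. Use the red shift as supporting evidence, and measure it against a similarly oriented monomer in the same field, since the field shifts an isolated OH too. Add points up to 1.5 V/Å to find where strengthening begins. Above roughly 0.5 V/Å, binding and red shift should grow together, even if the contact length barely changes.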